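A parasitologist who sees no holes in a host-cell layer after a week would assume that the drug had killed the Toxoplasma. But some repair mutants survive atovaquone and simply grow slowly, making countable holes by about twelve days.

An immunologist recording the oxidative burst of horse blood for half an hour would call it weak. It actually peaks near an hour, much later than in several other mammals, for unknown reasons. Both observers stop when a quicker subject would have finished.

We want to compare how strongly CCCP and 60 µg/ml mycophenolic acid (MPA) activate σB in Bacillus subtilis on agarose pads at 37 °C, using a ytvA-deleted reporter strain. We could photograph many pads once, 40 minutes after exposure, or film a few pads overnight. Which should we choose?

The snapshot assumes that both treatments keep the same pace, and would penalise a slower one.

- CCCP is the quick reference, like fast-growing parasites or the other mammals.
- MPA is the suspected latecomer, like the mutant or the horse.
- The snapshot is the premature endpoint, likely to understate MPA.

Choose filming. In a mother machine, 40 µM CCCP induces briefly, reaching half-maximum in about 20 minutes, while this MPA dose takes about 190 minutes and stays high. Pads may differ, and MPA can produce pulses on them. Seed sparsely and start imaging at once, since CCCP's early peak is easily missed on pads, then continue every 10 minutes for about 10 hours, scoring MPA's plateau or average across pulses against solvent-only pads and only while cells remain uncrowded, because starvation also activates σB.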